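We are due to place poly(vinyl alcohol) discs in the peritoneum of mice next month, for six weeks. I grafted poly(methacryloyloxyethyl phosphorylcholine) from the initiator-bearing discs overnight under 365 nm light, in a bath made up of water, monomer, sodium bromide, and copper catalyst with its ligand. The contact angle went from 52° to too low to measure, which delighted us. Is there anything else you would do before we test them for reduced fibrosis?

Your bath contains no free initiator, so there was little to restrain chain growth. Together with the vanishing contact angle, that suggests a micrometre-scale brush. Such coatings can roughen a gel and draw capsules several times thicker than those on bare discs.

Before any surgery, scan coated and uncoated discs on an optical profilometer using the same settings. You want about 1.5 µm RMS and no increase over the uncoated value.

If yours are severalfold rougher, start with fresh discs and include 50 mM 2-hydroxyethyl 2-bromoisobutyrate alongside 500 mM monomer. This sacrificial initiator shares the monomer among many chains, holding each to roughly ten units. Sparge with argon for at least 30 minutes, irradiate for 20 hours, wash well, and scan again. The new discs will probably read close to your original 52°, so use surface phosphorus to establish that they are coated.

Keep bare controls in the implantation, and record capsule frequency, thickness, and collagen per area. The animal evidence is narrow, and a thick coating that proves smooth might still work.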